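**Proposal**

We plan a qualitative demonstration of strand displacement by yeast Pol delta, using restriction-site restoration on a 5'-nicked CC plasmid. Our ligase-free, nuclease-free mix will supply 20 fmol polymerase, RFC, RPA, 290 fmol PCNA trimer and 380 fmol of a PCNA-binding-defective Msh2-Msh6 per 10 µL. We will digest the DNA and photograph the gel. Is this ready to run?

**Review**

One might fear losing the nick to ligation, but no ligase is present. I looked harder at the extra protein beside a fixed supply of PCNA, since additional users of a scarce resource can starve the intended one. A dense fungus barely colours in response to a nearby bacterium, possibly because too many cells share the inducer.

Wild-type Msh2-Msh6 at this ratio would nearly blank your lane until Exo1 or Rad27 was added. It probably competes with Pol delta for PCNA, and needn't bind the mispair to do so.

That suppression depends on the PCNA interaction, which your mutant lacks. It leaves displacement largely intact, and you need only a visible band. Run the plan at the stated amounts, and expect one normal fragment and one slowed by its flap.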